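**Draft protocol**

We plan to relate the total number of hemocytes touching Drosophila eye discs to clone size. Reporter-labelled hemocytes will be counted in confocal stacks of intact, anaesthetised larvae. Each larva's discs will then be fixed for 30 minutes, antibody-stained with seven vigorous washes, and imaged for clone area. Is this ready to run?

**Comments**

Rough rinsing of surface cells catches the eye, because cleanup before a measurement favours whatever holds on. In fixed-disc counts, three or four gentle washes can expose recruited hemocytes, which probably adhere more firmly, whereas vigorous ones can remove them. Labs report mixed results, so such counts need checking against wash number.

That selection requires washing to precede counting. Here the hemocytes are already recorded, and the later measurement concerns the epithelium itself. Proceed as drafted.

1. Image each intact larva and count the hemocytes touching its discs.
2. Dissect, fix, stain and wash as planned, keeping each larva's discs identifiable.
3. Measure clone area and pair it with the earlier count.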